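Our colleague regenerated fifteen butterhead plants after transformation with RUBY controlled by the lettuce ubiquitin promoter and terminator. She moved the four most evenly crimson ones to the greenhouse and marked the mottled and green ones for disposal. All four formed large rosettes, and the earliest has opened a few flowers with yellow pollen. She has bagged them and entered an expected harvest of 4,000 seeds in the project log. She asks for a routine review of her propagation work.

The forecast should be lowered to between zero and about 200 seeds in total. It assumes that healthy plants with normal-looking pollen will self normally, but with this cassette the even crimson color is the better guide. Such plants tend to set 0–50 seeds each. They can accept pollen while failing as donors, which points to male sterility, although the evidence is slim and the mechanism is unproven.

The urgent change is to open the bags and start crossing. She should obtain flowering wild-type lettuce now, rub its pollen onto the stigmas of newly opened heads, and label them for harvest in roughly two weeks. Unlabeled heads will show how well her own lines self. Even the crosses will probably supply only tens of offspring per plant, so bench bookings should wait for a count of filled seed.

She should also rescue the mottled plants, which are usually fertile and can produce evenly red progeny.

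Next time, she should raise double the required lines alongside staggered pollen donors. If pink is enough to identify transformants, the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator are a safer choice.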